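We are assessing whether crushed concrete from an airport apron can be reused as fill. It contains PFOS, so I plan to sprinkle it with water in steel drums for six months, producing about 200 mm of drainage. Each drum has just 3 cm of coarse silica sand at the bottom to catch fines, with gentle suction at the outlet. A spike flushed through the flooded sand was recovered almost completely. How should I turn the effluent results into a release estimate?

Ordinarily you would total the effluent mass, but that misses PFOS held at air-water interfaces in drained sand. Flooding removed those interfaces from your recovery check. Allow roughly 65 mm of drainage per centimetre, give or take severalfold: your 3 cm could swallow nearly the entire run.

Leave the sand out, or use minimal coarse gravel, aiming for a delay below 20 mm. Repeat the spike alongside a conservative tracer, unsaturated and at your sprinkling rate. When you finish, extract any bed without discarding its water, and add that PFOS to the effluent total.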